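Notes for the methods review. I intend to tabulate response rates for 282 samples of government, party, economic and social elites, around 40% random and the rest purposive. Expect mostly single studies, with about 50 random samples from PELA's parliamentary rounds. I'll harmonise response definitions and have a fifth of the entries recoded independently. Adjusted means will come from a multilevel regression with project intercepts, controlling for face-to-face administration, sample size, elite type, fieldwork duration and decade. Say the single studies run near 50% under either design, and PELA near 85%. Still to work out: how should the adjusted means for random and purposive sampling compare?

The obvious expectation is that the adjusted means will be about equal, near 50%, since the single studies do equally well under either design.

PELA could upset that. It supplies about 50 of the roughly 113 random samples, so the raw random mean will be around 65%, against 50% for purposive samples. Could one successful project be propping up random sampling and hiding a penalty? It would have to count as 50 independent pieces of evidence, and the other random samples would have to do worse than the purposive ones. Neither applies. The project intercept will absorb most of PELA's advantage, leaving it with the weight of one well-measured project, and the administration and elite-type terms may absorb some too. The other 60 or so random samples already match the purposive ones without its help.

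So the first reading holds. I expect both adjusted means near 50%, with random sampling perhaps slightly higher, and no sign of a response-rate penalty for selecting elites at random.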